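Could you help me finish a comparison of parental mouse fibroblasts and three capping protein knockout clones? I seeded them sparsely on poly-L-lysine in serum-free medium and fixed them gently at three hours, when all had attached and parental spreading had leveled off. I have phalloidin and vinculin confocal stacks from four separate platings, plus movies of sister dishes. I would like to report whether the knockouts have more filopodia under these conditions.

Count filopodia per cell in the stacks you already have, and compare each clone with the parental cells from the same plating. Your design supports that direct comparison.

Such counts can mislead when fibroblasts sit on a strongly adhesive coating like fibronectin, where knockouts may build stress fibers and large focal adhesions and show no extra filopodia. Your cells spent only three hours on poly-L-lysine, with no serum to supply matrix proteins and little time to deposit their own. They are already on a surface that lets the phenotype show, so you can proceed without new coatings.

1. Code the file names so that the scorer cannot see the genotype. Include every intact, isolated cell, even if it is poorly spread.
2. Inspect the phalloidin channel for saturation. Knockouts can be several times brighter, and an overexposed edge obscures the bases of thin projections.
3. Make maximum projections through the full height of each cell so that raised filopodia are included.
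4. Choose one definition of a filopodium, including a minimum length, and apply it throughout. Record the number on each cell and the distance from cell edge to tip.
5. Watch the movies to establish whether the projections extend outward. Strands left behind by a retreating margin are retraction fibers and should not be reported as filopodia.
6. Average the measurements for each line within each plating, and subtract the parental value from each knockout value. Report the mean difference and its confidence interval, with the four platings as replicates.
7. Show the clones separately, because agreement among them argues against a peculiarity of one clone.

State the result as applying to fibroblasts after three hours on poly-L-lysine without serum, whichever way it comes out.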